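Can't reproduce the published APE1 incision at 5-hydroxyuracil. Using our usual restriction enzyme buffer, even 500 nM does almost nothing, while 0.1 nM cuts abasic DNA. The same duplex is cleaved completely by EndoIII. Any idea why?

The buffer is my best bet. Cutting beside a damaged base is APE1's nucleotide incision activity, which prefers low magnesium and slightly acidic pH. Restriction buffers typically have 10 mM magnesium at pH 7.5 to 7.9, which supports abasic cleavage but strongly suppresses this reaction. Your controls show that the enzyme is active and the lesion is there.

I'd work through these in order:

1. Change the buffer. Try 20 mM HEPES-KOH at pH 6.8 to 6.9, 50 mM KCl, 0.1 mM MgCl2, 1 mM DTT and 0.1 mg/mL BSA. Use 10 nM duplex with 1, 10 and 100 nM APE1 at 37 °C, sampling at 5, 15 and 60 minutes. Watch for EDTA from your DNA or enzyme stocks, which can easily remove that little magnesium. Running 0.1, 0.5 and 1 mM magnesium alongside your old buffer should settle it in one gel.

2. Compare your duplex with the paper's. The opposite base and flanking sequence affect incision, and EndoIII cleavage doesn't guarantee a good APE1 substrate. I'd start with G opposite the lesion, keep it well away from the ends, and confirm complete annealing on a native gel.

3. Check the APE1 construct. Removing the N-terminal region impairs nucleotide incision while largely sparing abasic cleavage, so a truncated or proteolyzed preparation could pass your control. Look for full-length protein at about 36 kDa, plus any tag, or borrow another preparation.

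To separate the last two, test an alpha-dA or dihydrouracil duplex in the new buffer. If that cuts, look at your substrate, and if it doesn't, suspect the protein. Even under good conditions, expect to need much more enzyme than for abasic DNA. If you only need the nicked product, E. coli EndoIV is a good fallback.

With a 5′ label, the APE1 product has a 3′-OH and won't run exactly with the EndoIII product. A ladder below it means exonuclease trimming, so shorten the incubation.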